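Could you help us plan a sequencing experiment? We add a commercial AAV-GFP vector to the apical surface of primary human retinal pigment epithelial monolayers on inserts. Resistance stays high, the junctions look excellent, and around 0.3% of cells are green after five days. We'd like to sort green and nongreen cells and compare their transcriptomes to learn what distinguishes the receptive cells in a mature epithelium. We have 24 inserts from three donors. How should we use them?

Spend a few on imaging first. Sealed monolayers can carry unpolarized cells on top, and if those are your green cells, sequencing will mostly describe their lack of polarity. Stain nuclei, ZO-1 and cell outlines, then examine every positive in confocal XZ and YZ sections. Keep separate counts for cells joining the junctional belt and cells above it. Before dismissing the latter, check vector-free inserts, earlier days and apical washes, because they may have been extruded after transduction. Sort only if overlying cells contribute little. Otherwise, profile integrated positives in place.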